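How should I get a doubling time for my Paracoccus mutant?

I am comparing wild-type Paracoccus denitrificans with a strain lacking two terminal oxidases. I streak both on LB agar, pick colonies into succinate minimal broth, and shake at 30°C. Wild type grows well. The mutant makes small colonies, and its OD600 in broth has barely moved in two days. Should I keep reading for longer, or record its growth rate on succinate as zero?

Picking straight from a rich plate into defined broth saves a passage, but it changes the nutrients and moves cells from a surface into liquid at the same moment. Your flat curve cannot distinguish trouble with that transfer from an inability to grow on succinate. Before recording zero, let the mutant form colonies on a solid version of your broth.

1. Make the succinate medium with about 1.5% agar, keeping every supplement the same.
2. Revive both stocks on LB, starting the slower strain earlier so that they are ready together.
3. Restreak typical colonies of each once on succinate agar. Incubate at 30°C and look daily until they can be picked. Have fresh LB colonies ready for that day too.
4. Inoculate succinate broth at equal density from each kind of plate, for both strains. This is the step that decides the matter. If the mutant grows only when taken from succinate agar, its previous medium is implicated. If it fails from both while wild type grows, a real defect in this broth is likely.
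5. If it grows, raise at least three starters per strain, each from a separate succinate agar colony, and dilute them to a common OD600, such as 0.1. Wild type must follow the same route.
6. Measure OD600 and viable counts, since turbidity can hold steady while cells die. Count on succinate agar where possible, and wait for slow colonies. The doubling time is ln(2) divided by the slope of ln(OD600) against time during exponential growth.
7. Sequence the recovered culture and its parent to check for a suppressor.

The precedent is Bordetella bronchiseptica with Cta1 as its only oxidase. It fails in defined broth when picked from blood agar, yet grows much like wild type after a passage on the defined agar. That is a qualitative finding in one background, with no known cause, so rely on step 4 to learn whether it applies to Paracoccus.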